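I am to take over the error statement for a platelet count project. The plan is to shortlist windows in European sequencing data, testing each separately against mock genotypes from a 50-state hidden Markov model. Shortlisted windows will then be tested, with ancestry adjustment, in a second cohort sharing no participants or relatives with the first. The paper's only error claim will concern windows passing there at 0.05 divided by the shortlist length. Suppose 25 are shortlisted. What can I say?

The error claim rests entirely on the second cohort, and that decides it. The mock genotypes, or knockoffs, are negative controls that only help choose which hypotheses go forward.

I would be concerned if we meant to multiply the first stage's false discovery target by 25 and call that the number of mistakes. With 50-state hidden Markov knockoffs and separate window tests, that product runs too low in simulated European-like sequence data, whether the variants are common or rare.

But what would a poor shortlist do to us? It would use up replication slots. It would give no unassociated window an advantage in fresh people, whose data played no part in choosing it. Even if all 25 were unassociated, each would have at most a 0.002 chance of passing a valid test, making at most 0.05 overall.

So I will proceed as planned. I will freeze the shortlist, test it in the second cohort, and report windows with p < 0.002 as replicated associations, with the chance of any false one held to 5%.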